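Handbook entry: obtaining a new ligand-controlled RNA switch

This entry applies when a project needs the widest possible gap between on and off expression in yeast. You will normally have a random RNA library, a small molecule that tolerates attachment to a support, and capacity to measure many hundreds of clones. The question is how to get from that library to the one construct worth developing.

1. Divide the library between Capture-SELEX and column SELEX. Capture enriches switches quickly but loses those with buried docking sequences, possibly including the strongest.
2. Assay about 100 clones per pool individually, because averages conceal outliers.
3. When capture hits recur, devote the remaining capacity to late column pools, even unresponsive ones. Columns reward only binding, so expect switches to be rare. Allow 3/f clones for 95% detection at frequency f.
4. Retransform and compare both arms' leaders, because there is little evidence on how often either arm wins.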